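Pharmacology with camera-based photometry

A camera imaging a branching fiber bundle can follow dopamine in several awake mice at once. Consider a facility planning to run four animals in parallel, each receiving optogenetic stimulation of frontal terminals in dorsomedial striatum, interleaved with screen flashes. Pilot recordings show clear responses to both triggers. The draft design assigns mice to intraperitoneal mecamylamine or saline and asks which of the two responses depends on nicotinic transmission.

This design can make two nicotinic responses look mechanistically different. Injected mecamylamine, even at 10 mg/kg, may suppress the flash response yet leave the optogenetic one standing, whatever the detector.

Connect each branch to an optofluid cannula instead, so that drug enters where dopamine is measured. Between two recordings, deliver 0.6 µL of 2 µg/µL mecamylamine over 10 minutes, and give each mouse saline on another day. Compare 100 × post-infusion peak / baseline peak between treatments. As a provisional guide, expect a little under half of the optogenetic response to remain.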